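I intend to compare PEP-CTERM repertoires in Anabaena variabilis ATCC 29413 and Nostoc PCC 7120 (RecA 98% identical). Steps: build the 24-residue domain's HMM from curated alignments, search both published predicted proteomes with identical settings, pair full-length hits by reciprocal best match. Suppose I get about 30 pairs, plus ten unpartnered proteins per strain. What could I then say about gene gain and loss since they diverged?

We have about 40 proteins per strain, a quarter of them unpartnered. Could those just be genes that the other annotation missed? Separate pipelines do disagree, but mostly over very short genes and start sites. These proteins typically run to a couple of hundred residues or more, and a misplaced start leaves the C-terminal domain intact. We would need each annotation to miss roughly a quarter of the family, when a few omissions are more plausible.

We could also lose partners when the short domain scores just below threshold. Between strains this close, most orthologues should score alike, so that should affect only borderline cases. Reciprocal matching also leaves recent duplicates unpaired, but those are real copy-number changes. Searching the twenty proteins against the other genome with TBLASTN would settle individual cases.

So we can say that the strains share a core of about 30 proteins, and that the family has probably undergone substantial gain or loss despite their close relationship. We should call the twenty proteins candidate strain-specific members rather than twenty separate events. To distinguish gain in one lineage from loss in the other, we need an outgroup.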